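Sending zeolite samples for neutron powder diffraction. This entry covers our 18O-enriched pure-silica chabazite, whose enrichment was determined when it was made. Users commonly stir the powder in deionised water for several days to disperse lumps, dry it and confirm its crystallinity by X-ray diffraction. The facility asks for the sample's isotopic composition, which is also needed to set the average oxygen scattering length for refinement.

1. Disperse lumps dry whenever possible. Liquid water swaps oxygen with the framework within hours, even when the zeolite is hydrophobic and has no detectable silanols.
2. Do not report the original enrichment for powder that has been wet. Bonds re-form after exchange, so X-ray patterns and 29Si spectra cannot vouch for the label.
3. Estimate the new 18O fraction as x = x0 + f(xw − x0), where x0 is the original fraction and xw is about 0.002 for excess ordinary water. After a week of stirring, the exchanged fraction f may approach one half, taking 60% enrichment to around 30%. This loss is inferred from uptake and varies between preparations.
4. If wetting is essential, first treat a small portion with identical duration, agitation and drying. Scaling by time is unreliable because exchange can plateau.
5. Measure the dried portion's 18O content independently, for example by mass spectrometry, and use that value for the scattering length. A wrong value can bias occupancies.
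6. Apply one enrichment to all oxygen sites initially, since site selectivity is not established.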